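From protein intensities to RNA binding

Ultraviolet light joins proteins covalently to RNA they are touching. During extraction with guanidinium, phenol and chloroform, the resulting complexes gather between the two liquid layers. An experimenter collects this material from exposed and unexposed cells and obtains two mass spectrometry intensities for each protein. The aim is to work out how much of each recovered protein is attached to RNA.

Write the exposed intensity as CL = B + F₁, for bound plus free protein, and the unexposed intensity as nCL = F₀. Subtraction gives B + (F₁ − F₀).

Crosslinked complexes increase free protein recovery, so in separate extractions F₁ exceeds F₀. The difference can therefore be large and reproducible even when B is zero.

To make the free terms equal, label the populations by SILAC and mix them one to one before extracting. Both now experience the same carryover, F, so nCL = F and B = CL − nCL. The tube contains 2F of free protein, which gives two results:

Bound-to-free ratio = (CL − nCL)/(2 × nCL)

Bound fraction = (CL − nCL)/(CL + nCL)

Thus CL = 3 × nCL means half is bound. These expressions hold only for pooled samples and say nothing about occupancy inside cells.

Claiming binding requires a physical test as well. On an immunoblot of intact protein, attached RNA displaces bound molecules upward. The normal-mass band contains free protein without RNase, and free plus bound protein with it. For equal aliquots, bound/free = (treated − untreated)/untreated. Without an increase, binding is unproven.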